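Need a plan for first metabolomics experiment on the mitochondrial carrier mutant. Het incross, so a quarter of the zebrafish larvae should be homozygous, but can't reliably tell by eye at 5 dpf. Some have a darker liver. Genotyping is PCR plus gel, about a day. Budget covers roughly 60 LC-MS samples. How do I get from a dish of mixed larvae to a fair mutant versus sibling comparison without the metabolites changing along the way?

Freeze larvae individually first, then genotype from the pellet left after extraction. That stops metabolism before the day of PCR. Don't sort by liver color, which could select the sickest mutants, but do record it.

At 5 dpf, rinse unfed larvae, put one in each tube, remove the water and snap freeze, keeping the time of day consistent. Homogenize each in about 100 µL of cold 80% methanol with internal standards, spin cold, and store the supernatant at -80 °C. Dry the pellet, then run HotSHOT lysis and PCR.

I'd run about 15 larvae per genotype individually, across at least three clutches. On a sensitive instrument, one larva can give as many usable features as a pool, and you can see whether those with dark livers differ metabolically. Roughly 40 larvae from each of three clutches should provide enough. Keep wild types and hets separate, since hets may have a subtle phenotype. Dry the extracts, reconstitute in about 40 µL and run HILIC in randomized order for TCA intermediates and amino acids. Include clutch in the analysis. Those 45 samples leave room for pooled QCs, blanks and a small pilot.

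Coverage from single larvae varies between labs, so first compare extracts of one, two and ten spare larvae for the metabolites you need, and check pellet PCR on a dozen singles. If singles lose key metabolites, collect roughly 100 larvae per clutch and combine genotyped extracts into six pools of ten per genotype. If pellet PCR fails, fin clip at 3 dpf, house individually while genotyping, and freeze at 5 dpf.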